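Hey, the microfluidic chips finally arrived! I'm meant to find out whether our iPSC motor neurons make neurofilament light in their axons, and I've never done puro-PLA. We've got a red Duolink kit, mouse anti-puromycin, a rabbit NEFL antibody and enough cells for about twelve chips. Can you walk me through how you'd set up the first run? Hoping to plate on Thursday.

I'd use the first run to establish a specific axonal signal, labelling only the axon compartment, since protein made in cell bodies may cross the grooves even during a short pulse. Before Thursday, check that you have anti-rabbit and anti-mouse probes of opposite polarity (PLUS and MINUS) and wash buffers A and B. Check the NEFL epitope too. N-terminal is best, because puromycin releases truncated chains.

Coat with poly-ornithine and laminin, then load roughly 50,000 to 100,000 cells per chip in 5 to 10 µL, depending on chip size. Let them attach for 20 minutes before filling the wells. Put BDNF and GDNF on the axon side, and allow 7 to 14 days for good crossing. Plate spare coverslips to titrate the antibodies meanwhile, starting around 1:500 for NEFL and 1:1,000 for anti-puromycin.

I'd assign three chips to axonal puromycin, two to soma-only puromycin, two to anisomycin plus puromycin, one to no puromycin and one to each single-antibody control, leaving two spare. Give the axons 2 µM puromycin in warm medium for ten minutes, keeping 50 µL more on the soma side so that flow opposes its entry. For the soma-only chips, use the same pulse with the axon side fuller. For the inhibitor control, add 40 µM anisomycin to the axons 30 minutes beforehand and throughout. Rinse quickly with warm PBS, fix in 4% PFA with 4% sucrose for 15 minutes, and permeabilise in 0.1% Triton for ten.

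Block, then incubate with primaries overnight at 4°C. Follow your kit's protocol, typically 60 minutes for probes, 30 for ligation and 100 for amplification, all humidified at 37°C. Counterstain with chicken anti-βIII-tubulin in green. Always pipette into the wells and leave the channels wet, since axons detach easily.

Image both compartments with fixed settings and count puncta per 100 µm of axon, blind, at matched distances from the grooves. Success is a signal well above the negative controls that largely disappears with anisomycin, while the cell bodies stay unlabelled. The soma-only chips should have bright cell bodies, and their axons show how much signal crosses over. That may be little for NEFL, but shorten the pulse if it's large. NEFL is abundant, so existing protein can also pair with unrelated nascent chains. If the pilot works, confirm with NEFL RNA FISH and acute axonal knockdown, and repeat across three differentiations.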